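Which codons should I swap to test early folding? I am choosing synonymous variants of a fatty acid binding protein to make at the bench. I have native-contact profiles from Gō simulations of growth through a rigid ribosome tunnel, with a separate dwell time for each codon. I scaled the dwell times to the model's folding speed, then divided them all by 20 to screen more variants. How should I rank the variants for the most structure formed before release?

The extra division by 20 is what stands out. It preserves the ratios between codons, but the chain diffuses along the tunnel no faster than before. Stretches of fast codons may now feed in residues before there is room, raising native contacts artificially. Your ranking could reward that artifact.

Take the wild type and your fastest variant. For each, run 30 to 50 independent trajectories with the screening dwell times and with all times multiplied by ten. Compare the mean native contact fraction at each length, including uncertainties. If the profiles differ, drop the shortcut and test the original scaled times in the same way.

Higher contacts at the faster setting suggest crowding. That mechanism is inferred from little evidence and is not established for real ribosomes, so check whether the excess vanishes during a pause or with the ribosome removed.

Keep a speedup only if it reproduces the slower profiles. Then rerun the screen, rank variants by mean contact fraction just before release, and make those whose advantage exceeds the uncertainty.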